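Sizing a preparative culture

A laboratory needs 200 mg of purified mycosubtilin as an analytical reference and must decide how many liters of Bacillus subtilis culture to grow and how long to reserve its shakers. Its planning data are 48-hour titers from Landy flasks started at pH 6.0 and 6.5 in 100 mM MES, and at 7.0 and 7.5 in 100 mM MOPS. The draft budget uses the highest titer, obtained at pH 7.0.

Repeat the screen with 100 mM MOPS (20.9 g/L free acid) as the only buffer before calculating any volume. MES at that concentration can leave a culture with roughly a sixth of the mycosubtilin it would otherwise make. The draft may therefore have rejected the most productive pH and budgeted for too much medium. MOPS allows somewhat more drift, particularly from pH 6.0, but blending in MES risks depressing every titer.

Set each pH at growth temperature, filter-sterilize, and include unbuffered flasks. Because evidence across strains is lacking, retain one MES condition at 6.5 as a check. Follow pH, biomass and both mycosubtilin and surfactin at 12-hour intervals for three days, or longer if either is increasing. Mycosubtilin may fall in stationary phase while surfactin builds up, so timing affects both yield and purification.

Select the pH and harvest hour jointly from titer, specific productivity and product ratio, consulting the measured pH curves. The required volume in liters is then 200 mg divided by the product of harvest titer in mg/L and fractional purification recovery.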